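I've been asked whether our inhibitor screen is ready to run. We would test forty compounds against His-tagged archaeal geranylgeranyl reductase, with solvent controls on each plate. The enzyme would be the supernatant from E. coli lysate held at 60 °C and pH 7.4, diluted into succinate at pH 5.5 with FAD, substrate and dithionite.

I notice that our only evidence of solubility would come from a buffer we don't assay in. Proteins can be comfortable in one medium and aggregate in the next, so that evidence doesn't transfer.

Here the heated supernatant meets acid in every well, and this reductase largely precipitates at pH 5.5 after heat enrichment. The evidence is sparse and the reason unproven, but I should expect weak controls, leaving too little signal to distinguish inhibitors from inert compounds.

So it isn't ready. I'll substitute unheated cobalt purification, which gives enzyme that tolerates this pH. I'll elute at pH 7.4 and introduce succinate only when filling the wells. First I'll incubate a compound-free reaction for the full assay time, spin it, and look for reductase in the supernatant and good conversion before releasing the compounds.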